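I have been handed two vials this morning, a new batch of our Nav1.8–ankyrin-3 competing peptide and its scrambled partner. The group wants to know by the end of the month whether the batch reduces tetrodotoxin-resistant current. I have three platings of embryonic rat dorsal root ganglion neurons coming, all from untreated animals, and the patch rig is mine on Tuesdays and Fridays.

What state will these cells be in? They will be resting, and loosening the ankyrin interaction does little at rest. Ankyrin probably protects the extra channels that protein kinase A sends to the surface, so I need to send them there. Patching more resting cells would only make a good batch look convincingly dead.

I will add a nontoxic dose of each peptide 24 hours ahead. Each coverslip then gets 250 µM 8-Br-cAMP for 30 minutes at 37°C, just before it goes on the rig. Since the effect may fade, I will stagger incubations and keep recording windows short and equal. I will alternate treatments, patching cells under 30 µm in 500 nM tetrodotoxin, and leave a few coverslips of each unstimulated.

The supporting evidence is thin, so I should first see whether stimulation roughly doubles total sodium conductance in my scrambled controls. If it does nothing, I cannot blame the batch for a negative. The batch passes if the culture-adjusted confidence interval shows lower conductance than in stimulated scramble.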